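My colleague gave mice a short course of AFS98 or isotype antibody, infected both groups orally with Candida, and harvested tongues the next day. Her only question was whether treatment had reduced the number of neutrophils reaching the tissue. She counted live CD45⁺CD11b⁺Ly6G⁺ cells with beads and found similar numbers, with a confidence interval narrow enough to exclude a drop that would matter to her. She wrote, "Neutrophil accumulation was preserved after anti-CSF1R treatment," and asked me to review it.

Her sentence can stand. Trouble arises when such mice are described as lacking macrophages, because brief blockade in the infected tongue removes Langerin⁺ dendritic cells and leaves Langerin⁻ macrophage-like numbers roughly unchanged. CD64 cannot reliably tell those populations apart.

Her claim, though, concerns only neutrophils, which she identified directly with Ly6G. It makes no assumption about which other cells disappeared. Absolute counts against infected isotype controls are the right comparison, so she should plot neutrophils per tongue for each mouse, give the difference with its confidence interval, and report it as written.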